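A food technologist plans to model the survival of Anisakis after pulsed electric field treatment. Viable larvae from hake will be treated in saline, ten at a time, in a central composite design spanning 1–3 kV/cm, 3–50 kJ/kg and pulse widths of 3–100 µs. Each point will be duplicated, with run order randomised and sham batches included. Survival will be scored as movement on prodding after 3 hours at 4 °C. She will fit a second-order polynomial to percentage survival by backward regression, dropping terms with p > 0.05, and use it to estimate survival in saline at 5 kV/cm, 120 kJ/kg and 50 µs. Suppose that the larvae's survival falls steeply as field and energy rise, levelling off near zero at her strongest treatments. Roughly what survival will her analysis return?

Her model will probably return substantial survival, quite possibly above 100%, although true survival should be near zero. The exact figure will have no biological meaning.

A quadratic cannot level off. It fits a steep fall followed by a floor using positive squared terms, which put a minimum near the strongest treatments and make the curve climb beyond them. Her target of 5 kV/cm and 120 kJ/kg lies far up that rising side. For illustration, a parabola through 80%, 20% and 2% at 1, 2 and 3 kV/cm predicts 92% at 5 kV/cm, before any extrapolation in energy.

Backward selection on batches of ten could retain some noise, but that is secondary here, because even perfect data would produce the upturn. If selection dropped the squared terms, she would probably get an equally meaningless negative survival.

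She should fit the counts with a bounded model, such as binomial logistic regression, and keep predictions within the tested range. To learn about the stronger setting, she should run batches there.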